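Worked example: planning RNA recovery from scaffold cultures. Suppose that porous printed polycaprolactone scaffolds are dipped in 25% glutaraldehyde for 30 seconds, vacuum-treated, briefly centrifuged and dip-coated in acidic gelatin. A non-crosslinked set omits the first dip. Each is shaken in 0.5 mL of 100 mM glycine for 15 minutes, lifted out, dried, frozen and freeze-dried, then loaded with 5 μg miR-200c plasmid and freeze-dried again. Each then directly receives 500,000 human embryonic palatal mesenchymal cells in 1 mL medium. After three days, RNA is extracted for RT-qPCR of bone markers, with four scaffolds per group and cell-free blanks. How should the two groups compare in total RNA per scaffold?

Total RNA mainly reflects how many living cells remain, so we first ask what each scaffold carries into the well. Glutaraldehyde at 25% is about 2.5 M, and every microlitre retained holds about 5 μmol of aldehyde groups. The glycine supplies only 50 μmol, nominally matching 10 μL. Centrifugation and gelatin remove some glutaraldehyde, but a short quench leaves the reaction incomplete, and the scaffold is lifted out unwashed with that liquid in its pores.

Drying removes some more, but oligomers and reversibly bound aldehyde remain and can leach out. Roughly a few tenths of a micromole in 1 mL can harm cells, and those seeded directly on the coating meet the highest concentration. Cell-free blanks would not reveal this. Any gain in attachment from a more stable coating helps only if the cells survive.

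The crosslinked scaffolds will therefore probably yield less RNA, possibly too little for reliable RT-qPCR. Quench in a larger volume, wash repeatedly before loading plasmid, and confirm viability before comparing bone markers.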